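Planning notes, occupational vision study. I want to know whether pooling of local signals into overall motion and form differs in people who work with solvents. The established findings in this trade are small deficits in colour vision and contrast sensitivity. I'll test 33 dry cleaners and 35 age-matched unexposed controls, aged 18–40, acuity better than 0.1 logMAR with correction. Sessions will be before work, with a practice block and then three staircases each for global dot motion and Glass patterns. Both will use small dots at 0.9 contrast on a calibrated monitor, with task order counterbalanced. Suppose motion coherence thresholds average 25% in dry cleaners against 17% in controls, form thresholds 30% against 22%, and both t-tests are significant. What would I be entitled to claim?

My first thought is that the dots might look fainter to dry cleaners, so that I would be measuring visibility. Coherence thresholds do rise when elements approach detection, but they flatten out at fairly modest contrast. At 0.9, even small dots should be well onto that plateau for young people with this acuity. I would need roughly a severalfold loss of effective contrast to leave it, whereas the known deficits are small. That is an unlikely source of an eight-point gap.

Does the rest of the setup do anything unintended? Spectacles can add a little glare, but hardly enough to hide these dots. The monitor is the same for everyone, and luminance-defined dots make no demand on colour discrimination. Practice and counterbalancing limit learning and order effects. Testing before work reduces acute solvent effects and shift fatigue, although perchloroethylene clears over days, so I cannot call any deficit permanent.

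Could both tasks simply be picking up inattention? Lapses do raise staircase thresholds, but increases of about 35–50% would probably require frequent errors even on easy trials. I have no particular reason to expect that after practice, and those errors would show in the staircase records.

I would be entitled to claim that these dry cleaners have poorer global motion and form sensitivity than age-matched controls, needing about eight percentage points more coherence on each task. That is consistent with less efficient pooling of local signals and unlikely to reflect reduced visibility. I would report it as an association with solvent work, without claiming proven causation or a selective deficit in either pathway.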